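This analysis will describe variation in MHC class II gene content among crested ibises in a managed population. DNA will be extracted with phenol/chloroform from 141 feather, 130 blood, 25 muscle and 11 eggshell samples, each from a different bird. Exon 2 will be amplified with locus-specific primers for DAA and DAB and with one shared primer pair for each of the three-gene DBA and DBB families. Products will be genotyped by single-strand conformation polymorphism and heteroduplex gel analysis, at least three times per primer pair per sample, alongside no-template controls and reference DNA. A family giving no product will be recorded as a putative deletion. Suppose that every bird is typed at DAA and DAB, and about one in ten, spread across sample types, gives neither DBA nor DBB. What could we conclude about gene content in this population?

A missing PCR product can reflect poor template, particularly from feathers or eggshell. Here, however, every negative bird yields DAA and DAB genotypes from the same DNA, the failures repeat, and they occur across sample types, including blood and muscle. Degradation or inhibition would have to remove the same two products consistently while sparing two comparable exon 2 targets. That is unlikely to explain about 31 of 307 birds.

Primer mismatch could also hide genes that are present. However, each primer pair covers a three-gene family, so mismatches would have to prevent amplification of every copy present in two separate families, on both chromosomes. A highly divergent haplotype could do this, but loss of a segment carrying neighbouring alpha and beta genes is much simpler, and such changes are common in the duplicated MHC region.

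The reasonable conclusion is that class II gene content varies in this population. DAA and DAB are present in all sampled birds, while about 10% are probably homozygous for a haplotype lacking both DBA and DBB families. Heterozygous carriers still give products, so that haplotype is more common than 10%. Its frequency would be roughly 0.3 under random mating, or lower with the inbreeding likely in a managed population. Presence of a product does not establish that all three family members are present. The label of putative deletion is appropriate, and sequencing across the region or a Southern blot in a few negative birds would confirm the physical loss.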